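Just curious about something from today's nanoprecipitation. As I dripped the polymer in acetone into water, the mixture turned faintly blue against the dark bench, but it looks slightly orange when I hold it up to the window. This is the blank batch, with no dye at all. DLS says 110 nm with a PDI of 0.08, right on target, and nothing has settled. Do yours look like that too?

Yes, that's just how a good dispersion of 110 nm particles should look, and nothing is wrong. Particles this small scatter blue light much more strongly than red. Against the dark bench you see the scattered light, which is bluish, and against the window you see what gets through, which is slightly orange because some blue has been removed. It's usually called the Tyndall effect, and it is much the same physics as a blue sky and an orange sunset, so no dye is needed.

With a PDI of 0.08 and nothing settling, you can carry on and remove the acetone as usual. The colour also gives you a free check on later batches:

1. A similar blue haze at the same concentration suggests a similar size. A photograph of today's batch against a dark background makes a handy reference.
2. A change to milky white suggests larger particles, aggregation or simply a more concentrated sample, and is worth a DLS run.
3. Fading haze with sediment or a film on the glass means you're losing material from the dispersion.

Keep some of this blank for when you measure the dyed batch. Scattering adds a sloping background to absorbance spectra that rises towards the UV, and a blank of matching size and concentration helps you avoid counting that as dye.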